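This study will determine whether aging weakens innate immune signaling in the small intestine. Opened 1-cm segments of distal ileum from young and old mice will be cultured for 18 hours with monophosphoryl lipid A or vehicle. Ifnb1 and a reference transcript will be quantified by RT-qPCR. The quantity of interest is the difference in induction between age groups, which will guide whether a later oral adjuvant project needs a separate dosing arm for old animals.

Villi released into the medium will be recovered from every well and analyzed as their own RNA sample. They detach overnight with their epithelial and immune cells and can account for all detectable induction. Testing only the wall could make both ages look equally unresponsive despite good yields and steady reference genes. Combining the fractions would dilute a villus response and could obscure an age difference.

**Allocation.** Segments will be classified by the presence of a Peyer's patch, with treated and vehicle pairs of each class drawn from every mouse. Villi from patch-bearing segments can respond more strongly, so an imbalance could imitate aging.

**Recovery.** Plates will be placed on ice. Each segment will be removed and gently rinsed in cold PBS. Its medium, collected with a wide-bore tip, will be combined with the segment rinse and a well rinse, then centrifuged at about 500 × g for five minutes at 4 °C. The pellet will be lysed immediately, the supernatant stored for protein assays, and the wall homogenized separately.

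**Quality checks.** These settings are provisional. Pilot microscopy will verify villi in the pellet, and spinning will be extended if fragments remain suspended. Pellet RNA yield and integrity will be compared across ages and treatments, since either might affect shedding or survival.

**Estimation.** For each mouse, fraction and segment class, ΔCq will equal target Cq minus reference Cq, and ΔΔCq will equal treated ΔCq minus vehicle ΔCq. Fold induction is 2^−ΔΔCq. The age effect will be the old-minus-young difference in mean −ΔΔCq, reported with a confidence interval and with mice as replicates.

**Interpretation.** Evidence on where responses occur is limited, and the location varies by stimulus, so all fractions will be reported regardless of receptor staining. If none responds, earlier harvests and agonist activity will be tested before any dosing decision.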